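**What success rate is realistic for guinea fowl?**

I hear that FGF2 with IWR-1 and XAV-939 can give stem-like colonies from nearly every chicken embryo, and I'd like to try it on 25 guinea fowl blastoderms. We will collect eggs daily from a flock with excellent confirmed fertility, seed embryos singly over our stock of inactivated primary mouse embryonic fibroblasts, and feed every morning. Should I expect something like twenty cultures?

**Best answer**

Infertile eggs would be many people's first thought, but your flock's record makes that unlikely.

You are quoting the yield of a whole culture system while copying only its soluble ingredients. The cells that a culture grows on are ingredients too, and substituting a similar-sounding type can remove most of the benefit.

The high chicken yield depends on the STO fibroblast line. On primary fibroblasts like yours, it is nearer ten percent. I suspect that you could get two or three cultures and wrongly put the shortfall down to the species. I can't be sure, because the basis of the feeder preference is unknown and it could differ between birds.

Get some STO and check before making a forecast. Give it two hours in 10 µg/mL mitomycin C, wash it, and have it plated on gelatin a day before dissection. Assign spare embryos to STO or your present stock, with both inhibitors and 4 ng/mL FGF2 throughout. After two to three days, look for flat colonies with large nuclei. Use whichever feeder supports more embryos, and allow for cultures that fade within several passages.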